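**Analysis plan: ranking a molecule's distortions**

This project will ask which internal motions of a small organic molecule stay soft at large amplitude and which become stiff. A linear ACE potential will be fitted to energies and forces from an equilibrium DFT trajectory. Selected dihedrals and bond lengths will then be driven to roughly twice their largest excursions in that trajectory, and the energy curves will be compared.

Because every scan extrapolates, the one-body terms will be settled in advance. Selecting them by test error would favor mean subtraction or a force-only fit, both of which score slightly better and extrapolate worse. Mean subtraction produces a spurious downturn along azobenzene's central torsion, where no bond breaks. Here, such a downturn could make a stiff motion look soft.

1. Each element's free-atom energy, E0(Z), will be calculated with the trajectory's DFT settings and fixed as its one-body term.
2. Forces will be fitted together with E_total − Σ N_Z E0(Z), where N_Z is the number of atoms of element Z. Automatic centering will be disabled, since it would undo this choice.
3. Regularization will be set a little above the optimum for force error.
4. Each curve will be compared with about ten DFT points extending past the sampled range, because the qualitative benefit is established only for that azobenzene torsion and ethanol's O–H stretch.

A failed curve will prompt added training data and a new scan. We will rank the motions using the atom-referenced model once its curves pass.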